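A porous insert keeps two cell populations apart, to test whether lipid can pass between them without contact. It sometimes shows no transfer even though unfiltered medium from the donors delivers lipid, possibly because the pores stop large carriers. Contact is then wrongly judged essential. Any test that depends on a delivery can mistake an obstructed route for a true negative.

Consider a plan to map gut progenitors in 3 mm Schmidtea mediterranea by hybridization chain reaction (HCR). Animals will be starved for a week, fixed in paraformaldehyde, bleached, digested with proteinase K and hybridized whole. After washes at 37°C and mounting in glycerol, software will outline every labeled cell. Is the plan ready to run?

Here too, detection requires a journey through intervening material, and whatever lies beyond an obstacle tends to be underreported. The probes correspond to the lipid carriers, and the fixed body to the insert. Dim interior cells may escape the software, making progenitors seem scarce around the gut. An insert can be omitted, but a map needs the body intact, so the tissue must be treated.

Which treatment works is a matter of experience. Proteinase K improves deep labeling but barely brightens cells. The clearing solution DEEP-Clear S1 markedly improves both, probably by loosening tissue and extracting lipids. Replace the digestion with 30 minutes in S1 at 37°C after bleaching, since combining them gains nothing. Wash out the probes four times for 30 minutes at room temperature, which roughly triples the signal, and confirm specificity with a biological negative. Keep the glycerol, and never substitute Scale S4 mountant, which abolishes HCR fluorescence.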